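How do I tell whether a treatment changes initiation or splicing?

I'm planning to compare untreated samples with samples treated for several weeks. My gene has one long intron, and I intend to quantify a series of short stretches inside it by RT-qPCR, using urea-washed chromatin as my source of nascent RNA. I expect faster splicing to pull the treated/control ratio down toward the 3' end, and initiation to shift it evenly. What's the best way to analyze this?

Measure the same stretches in total RNA from the same harvest. Your prediction holds for purely nascent RNA, but washed chromatin can lack that fall and leave you crediting initiation alone. It may be that slowly degraded lariats stay in the preparation. Such cancellation is unlikely in typical long human or mouse introns, and its reach elsewhere is unknown, so let your own control guide you.

**Start with the control's shape.** Calibrate its total RNA signals against genomic DNA and plot them by position. A 5'-to-3' decline says that lariat degradation outpaces elongation. Cancellation is then unlikely, and with both speeds unchanged, a treated/control total RNA ratio that rises toward the 3' end means slower splicing. For a flat or rising control, allow for cancellation. Don't assign a direction without this plot.

**Pin down elongation.** In polymerase profiling data, take counts from −150 to +400 bp around the first major polyadenylation site and divide by counts in the rest of the gene body. The fold change in this index estimates the change in speed, given constant dwell time at termination.

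**Fit the two ratio profiles together.** Use samples at steady state and this model:

S(x) = F × [(L − x)/v + 1/ks + f × x/kd]

S is the signal at position x in an intron of length L. F is productive initiation rate, v elongation speed, ks overall splicing rate and kd the speed of 5'-to-3' lariat degradation. Set the lariat fraction f to 1 for total RNA, and fit one chromatin value across conditions. The slope vanishes when f/kd equals 1/v. Estimate changes in F and ks three ways: with chromatin f = 0, with f free, and with kd allowed to change.

**Get a second estimate.** Measure the spliced/unspliced ratio and mRNA half-life in each condition. Splice-site cleavage rate is that ratio × ln 2/half-life. Since ks covers further steps, compare directions without expecting equal sizes.

Conclude that only initiation changed if both fractions give flat ratios and cleavage holds steady. Conclude that splicing changed if the alternative fits and the cleavage estimate agree on which way.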